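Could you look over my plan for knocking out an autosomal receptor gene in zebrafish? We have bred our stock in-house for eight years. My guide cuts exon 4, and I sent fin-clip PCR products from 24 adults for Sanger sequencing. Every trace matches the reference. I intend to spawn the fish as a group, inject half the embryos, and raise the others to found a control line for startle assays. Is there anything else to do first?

A clean trace arises whenever all the molecules that amplify have the same sequence. Two normal chromosomes produce one, but so does a normal chromosome paired with one that has lost a primer site through deletion. A fish with two deleted chromosomes simply gives no product. Your traces therefore leave open how many copies each fish has, and normal behavior would not exclude a recessive allele. I would postpone the group spawning and do this.

1. In both sexes, amplify exon 4, a neighboring exon and an unlinked DNA-quality control. If the target repeatedly fails while the control works, record a possible deletion homozygote.
2. Should you find one, tile amplicons along the gene to locate the missing stretch, then sequence cDNA between the surviving flanking exons. Keep that fish apart as a reference.
3. Estimate the carriers. Under random mating, homozygotes occur at q² and carriers at 2q(1−q). If q were 0.1, then 18% would be carriers, yet a sample of 24 would usually contain no homozygote.
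4. Count copies in every founder, whatever the gels show. This is the decisive step. Run digital PCR for exon 4 against a single-copy autosomal locus, first checking the assay on DNA of known copy number. Intact fish give a ratio near 1, and carriers give about 0.5.
5. Spawn cleared fish in single pairs. Check copy number and startle responses in their offspring before merging families.
6. After editing, accept a fish as homozygous only if it has two copies and both parents carried the edit. An edit opposite a deletion gives an identical trace.

Your stock may well be intact. If it is not, this screen keeps existing mutants out of your control line, where they would make the knockout effect look smaller.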